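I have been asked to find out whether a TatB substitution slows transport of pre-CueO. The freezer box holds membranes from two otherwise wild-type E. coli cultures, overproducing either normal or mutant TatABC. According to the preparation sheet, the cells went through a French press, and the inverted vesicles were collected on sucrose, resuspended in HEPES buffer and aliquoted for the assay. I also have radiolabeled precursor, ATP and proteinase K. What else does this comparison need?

My first thought is whether these membranes need extra MPIase. That glycolipid runs short when Tat is rebuilt from a detergent extract or purified subunits, and it then has to be fused back in with diacylglycerol. But these vesicles went from the press to sucrose to buffer without ever being solubilized. They retain their own lipids, and cdsA is under native control, so MPIase should have risen along with TatABC. I can use them as they are.

I will match the two preparations for membrane protein and check their Tat levels by immunoblot. Each gets precursor, 1 mM ATP, 1 mM MgSO4 and a regenerating system at 37°C. Since the question concerns speed, I will sample several times up to 45 minutes, digest with proteinase K and precipitate with trichloroacetic acid.

The readout is protected CueO over input, adjusted for loading. Protonophore, twin-lysine and detergent-digestion controls will tell me whether protection reflects transport. If the mutant lags with comparable Tat levels and energization, I can reasonably attribute that to the substitution.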